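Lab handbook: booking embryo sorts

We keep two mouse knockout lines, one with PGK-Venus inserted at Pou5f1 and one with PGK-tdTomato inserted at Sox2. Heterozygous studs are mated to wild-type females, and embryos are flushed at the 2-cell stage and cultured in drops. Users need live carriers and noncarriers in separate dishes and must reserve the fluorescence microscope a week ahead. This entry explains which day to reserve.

Book each line according to when its host gene becomes strongly transcribed by the embryo, because even a "constitutive" PGK reporter can stay dim until then.

1. Sort the Pou5f1 line as morulae, since signal rises around the 8-cell stage.
2. Sort the Sox2 line at about embryonic day 4.5. Signal rises only in blastocysts, so a shared morula session would leave carriers among your negatives.
3. Confirm that roughly half glow, and genotype both pools on your first run. These timings rest on limited, qualitative evidence and may shift with the fluorophore.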